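When several units stick together, a measurement may treat them as one. In disinfectant testing, polymeric biguanide can bundle bacterial viruses without destroying them. A bundle of ten makes a single clearing in a lawn of bacteria, imitating a 90% kill.

Similarly, RNA-coated magnetic beads join up in water, probably linked by their RNA. A separator meets fewer, larger particles, catches them easily, and earns a rating that it may not deserve for single beads.

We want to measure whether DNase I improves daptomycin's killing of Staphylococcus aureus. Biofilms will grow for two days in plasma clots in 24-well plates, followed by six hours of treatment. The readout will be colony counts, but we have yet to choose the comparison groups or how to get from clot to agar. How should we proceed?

One treatment here loosens what binds the units being counted, and unequal grouping can create or erase a difference.

- The unit is a virus, a bead or, here, a living cell.
- The group is a viral bundle, a bead clump or a staphylococcal aggregate.
- Grouping is increased by biguanide or water, but probably decreased by DNase I.
- The sanitizer and separator are overrated, whereas the enzyme risks being underrated.

Routine homogenization can leave aggregates that the enzyme splits, giving more colonies per survivor. Equal or higher counts alone would therefore not show failure. Include vehicle, enzyme-only, antibiotic-only and combination groups, and take a rise with enzyme alone as a hint of dispersal. Homogenize, then compare clumping microscopically. If it differs, wash out the daptomycin and give half of each sample a brief digestion or mild sonication. This step needs validation, so accept it only if counts plateau, a dispersed control loses no viability, and all groups reach similar particle sizes.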